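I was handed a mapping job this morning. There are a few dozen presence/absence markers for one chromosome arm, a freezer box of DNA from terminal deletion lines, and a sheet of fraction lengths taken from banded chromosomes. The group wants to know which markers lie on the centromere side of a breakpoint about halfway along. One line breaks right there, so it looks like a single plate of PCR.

What would a band in that line actually tell me? Only that the sequence is somewhere in its genome. If a tiny distal piece was reattached after the break, banding could have missed it, and I would call its markers proximal. Another extraction would say the same thing, and one tip marker could easily fall outside the piece.

So I need lines that have lost less of the arm, because a truly proximal marker must be in all of them. After confirming the arm with euploid, nullisomic and telosomic DNA, I will run at least two independent ones, including one broken just past my boundary. I will write "proximal" only when they and the boundary line are all positive.

If the boundary line has a marker that they lack, I will retest it. If many behave alike, they get a separate bin, positioned from the other lines. I should not trust the sheet's order either, so I will sort the lines by how well their marker sets nest. Then I will compare with an independent map before handing anything back.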